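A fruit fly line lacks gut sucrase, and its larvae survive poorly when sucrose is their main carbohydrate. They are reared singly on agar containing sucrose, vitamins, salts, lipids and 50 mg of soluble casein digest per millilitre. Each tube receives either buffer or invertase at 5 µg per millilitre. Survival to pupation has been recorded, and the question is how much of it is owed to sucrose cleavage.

Write survival with buffer as s, and survival with enzyme as s + c + f, where c comes from catalysis and f from eating the enzyme as food. Subtraction gives c + f. When animals cannot extract their dietary protein, f can be substantial, and protein controls are needed to isolate it. Here, the casein digest already supplies ten thousand times the enzyme's mass in accessible form, so f is effectively zero. The ordinary difference therefore estimates c. Subtract the surviving proportion with buffer from that with invertase, and report a confidence interval.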